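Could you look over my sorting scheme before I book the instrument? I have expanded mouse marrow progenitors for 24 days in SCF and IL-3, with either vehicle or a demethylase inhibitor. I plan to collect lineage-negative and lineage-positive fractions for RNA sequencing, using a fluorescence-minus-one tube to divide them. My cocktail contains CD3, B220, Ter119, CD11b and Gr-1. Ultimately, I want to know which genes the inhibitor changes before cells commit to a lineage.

Change the sort boundary first. By day 24, mast cells may dominate, and they bind antibodies nonspecifically. Your fluorescence-minus-one (FMO) tube lacks the lineage antibodies, so it misses this dim staining. Many mast cells would enter your positive fraction, and a change in their abundance could pass for gene regulation.

1. Add FcεRIα in a separate channel, since mast cells can also resemble c-Kit+Sca-1+ progenitors.
2. For each treatment, prepare the full stain, the FMO, and a complete panel with each lineage antibody exchanged for a control of the same isotype, fluorochrome and concentration.
3. Give all three heparin with Fc block before staining. Choose the lowest dose that brings isotype staining near the FMO while preserving fresh marrow positives.
4. Draw the sort boundary above the isotype tube's dim cells. The 99.5th percentile is a reasonable, unvalidated starting point.
5. Collect lineage-negative FcεRIα-negative cells for your progenitor comparison, keeping FcεRIα-positive cells apart.

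This advice rests on qualitative evidence. Before sorting, run an extra isotype tube without heparin and confirm that its dim events are more numerous and mostly FcεRIα-positive.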